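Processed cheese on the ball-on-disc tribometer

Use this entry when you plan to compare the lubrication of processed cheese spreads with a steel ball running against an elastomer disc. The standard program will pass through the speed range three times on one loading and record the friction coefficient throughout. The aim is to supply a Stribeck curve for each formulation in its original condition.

Successive curves come from the same loading, so each pass inherits the shearing of earlier ones. On PDMS pins, model casein and palm fat spreads give a lower, narrower boundary peak after the first sweep, with less change when corn dextrin alone replaces fat. That pattern is not established for ball-on-disc contacts, so begin with these steps, which include a check.

1. Clean both surfaces and load a fresh aliquot for every replicate, because only a new loading starts intact.
2. Save all three passes, with no preliminary sliding on the sample. Discarding the first could remove the condition you want.
3. Average each pass number across aliquots. A grand mean would conceal any drift.
4. Compare the three means. If they agree within replicate scatter, you may pool them.
5. If the first peak is higher, clean and reload the same disc. A peak that does not return points to running-in, so condition the surfaces and retest.
6. Where the drift belongs to the sample, report the mean first pass as the original spread and show the other passes separately.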